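# A buffer that is harmless alone can make an organic acid strongly inhibit growth

When testing organic acids on bacterial growth, it is usual to add one strong buffer, confirm that it permits growth, and attribute any further change to the acid. That control misses interactions between the two.

In *Clostridioides difficile* at pH 5.6–6.1, neither 100 mM sodium phosphate nor about 100 mM succinate reduces turbidity alone. Together, they cut it by about three quarters. Propionate at 100–150 mM cuts turbidity by more than half by itself, and adding 100 mM phosphate nearly abolishes growth. Phosphate at 10–50 mM does not deepen propionate inhibition. Phosphate also goes with lower turbidity when butyrate, lactate or valerate is present.

The pattern depends on pH. At pH 5.2 and 6.5, 100 mM phosphate alone cuts turbidity by half or more. At pH 6.5, adding succinate or propionate lowers it no further.

These effects hold for strain DSM 12056 after 24 hours in supplemented Wilkins-Chalgren broth. Whether they extend to other organisms, media, buffers or low acid doses isn't established, so check your own system.

Higher ionic strength goes with lower turbidity and is one possible reason for the interaction. It hasn't been separated from sodium load, osmotic stress, a phosphate-specific effect or differences in actual pH.

Whatever the cause, start by treating buffer as an experimental factor. At your working pH, grow cultures with and without each acid at 0, 10, 50 and 100 mM buffer. Compare each acid culture with the acid-free culture at the same buffer concentration. If the acid's effect changes across the series, you have exposed an interaction. Measure starting and final pH too, because drift can make the weakly buffered tubes the misleading ones.

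Include separate NaCl controls, with and without acid, in which salt replaces your planned buffer at equal ionic strength. Use these instead of topping every tube up to the same sodium concentration. Matching sodium does not equalize ionic strength, because doubly charged ions such as succinate and hydrogen phosphate contribute disproportionately.

Let these comparisons decide. If your planned buffer permits normal growth and leaves the acid's effect unchanged, a single strong buffer is still right, so keep it. If the effect shifts, rule out pH differences, then try the weakest buffer that holds pH within about 0.2–0.3 units. Whether 10–50 mM is enough isn't established, so confirm that pH holds and the shift disappears. If a shift remains with both the weaker buffer and NaCl matched to it, reduce total salt. If it remains only with buffer, change the buffer.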